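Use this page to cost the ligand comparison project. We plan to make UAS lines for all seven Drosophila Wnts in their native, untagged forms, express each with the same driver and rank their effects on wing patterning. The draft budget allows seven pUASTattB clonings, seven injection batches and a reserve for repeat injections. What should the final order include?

1. Budget seven clonings into pJFRC81-Insulated-GGA for ZH-86Fb, which gives the complete, comparable set. In pUASTattB, Wg, Wnt2, Wnt4, Wnt6 and Wnt10 can kill injected animals without Gal4, in my view through promoter leak.

2. Add a matched harmless control and survival counts on each first batch. Some labs get functional Wg lines from pUASTattB while others cannot, so our own counts matter.

3. Reassign the reserve to recloning, since repeats, dilution and cooling won't overcome this lethality.

4. Order eight batches of 200 to 300 embryos, all using the insulated vector.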